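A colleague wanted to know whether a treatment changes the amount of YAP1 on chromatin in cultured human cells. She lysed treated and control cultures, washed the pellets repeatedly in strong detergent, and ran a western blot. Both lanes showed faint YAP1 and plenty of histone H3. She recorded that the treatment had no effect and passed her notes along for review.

Repeat the comparison with the cells crosslinked in DSP, dithiobis(succinimidyl propionate), before they are lysed. Strong detergent can remove indirectly bound YAP1 while leaving histones in place, so two faint bands could conceal a real difference. DSP keeps YAP1 with chromatin even when guanidine clears away most other protein.

For each 10 cm dish, rinse away the medium and apply 6 mL of 1 mM DSP in PBS, freshly diluted from DMSO. After 30 minutes at room temperature, add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and rinse three times with PBS.

Extract with 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, plus RNase and protease inhibitors. Leave out reducing agents, which would undo the links. Centrifuge for 10 minutes at 15,000 × g and 4°C. Give the pellet five 400 µL PBS rinses so that residual guanidine cannot precipitate SDS, then resuspend in PBS and collect at 10,000 × g for 2 minutes. Finally, sonicate briefly in LDS sample buffer with DTT and cleave the links at 70°C for 10 minutes.

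She should load equal cell equivalents, verify that actin is depleted, and check H3. Because insoluble protein need not be chromatin-bound, testing whether micrococcal nuclease releases YAP1 from an unreduced pellet would strengthen her conclusion.

Support for this approach comes mostly from qualitative blots, and the severity of washout differs among labs without a known cause. She should therefore process uncrosslinked dishes alongside and compare the trend with immunofluorescence.

Had she asked only whether YAP1 moves between cytoplasm and nucleus, ordinary fractionation backed by imaging would have been appropriate. For that purpose, DSP becomes useful when YAP1 stains as nuclear yet blots as soluble.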